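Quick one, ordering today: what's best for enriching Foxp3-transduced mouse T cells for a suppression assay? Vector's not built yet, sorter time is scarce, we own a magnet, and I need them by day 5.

Build MSCV-Foxp3-IRES-Thy1.1 and enrich with anti-CD90.1 magnetic beads. It needs no sorter, takes about an hour and leaves Foxp3 untagged.

Today, order the MSCV-IRES-Thy1.1 backbone (also your empty-vector control), a CD90.1 positive selection kit that fits your magnet, columns if required, and a fluorescent antibody compatible with the kit. Add Plat-E cells or pCL-Eco if you lack ecotropic packaging.

I'm counting from T cell activation, so allow about two weeks beforehand for cloning and virus.

- On day 0, activate CD25-depleted CD4 cells with anti-CD3/CD28 and 50 to 100 U/mL IL-2. Use plate-bound stimulation to keep activation beads out of the separation.
- On days 1 and 2, spinfect with fresh virus and 4 to 8 µg/mL polybrene at about 1,000 g for 90 minutes at 32°C.
- On day 4 or 5, enrich both Foxp3 and control cells, and stain a sample for Thy1.1 and Foxp3. Repeat the separation if purity is below about 90%.
- Plate with dye-labeled responders at suppressor-to-responder ratios from 1:1 to 1:16.

Standard C57BL/6 and BALB/c mice are Thy1.2, so both work. If your donors carry Thy1.1, use truncated human NGFR and anti-CD271 beads instead. I'd skip puromycin, which leaves little recovery time before the assay.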